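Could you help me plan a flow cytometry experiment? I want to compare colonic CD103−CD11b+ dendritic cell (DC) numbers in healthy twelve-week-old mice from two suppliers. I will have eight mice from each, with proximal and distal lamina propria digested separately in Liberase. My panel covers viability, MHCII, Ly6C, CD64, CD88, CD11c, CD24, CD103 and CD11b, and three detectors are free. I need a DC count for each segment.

Counts from this gate arise from three populations that share its markers: conventional DCs, CD14+ DCs and atypical CD14+ macrophages lacking CD64, F4/80 and CD88. Your exclusions keep those macrophages, and dumping CD14 would lose DCs. The two CD14+ subsets together make up roughly 30% of the gate, so an apparent supplier difference could come from any of the three.

1. Put CD14 and CD26 on separate free detectors, and include a CD26 isotype control.
2. From live MHCII+ cells, exclude those expressing Ly6C, CD64 or CD88.
3. Gate CD11c+CD24+ cells, then CD103−CD11b+ cells, and plot CD14 against CD26.
4. Count CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− macrophages separately.

Measure the fractions in every mouse instead of applying a fixed correction. Compare like segments, because both CD14+ subsets are abundant distally and the atypical macrophages are abundant proximally too. For each segment, report the two CD26+ populations individually, give their sum as this gate's DC count, and list the macrophages apart.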